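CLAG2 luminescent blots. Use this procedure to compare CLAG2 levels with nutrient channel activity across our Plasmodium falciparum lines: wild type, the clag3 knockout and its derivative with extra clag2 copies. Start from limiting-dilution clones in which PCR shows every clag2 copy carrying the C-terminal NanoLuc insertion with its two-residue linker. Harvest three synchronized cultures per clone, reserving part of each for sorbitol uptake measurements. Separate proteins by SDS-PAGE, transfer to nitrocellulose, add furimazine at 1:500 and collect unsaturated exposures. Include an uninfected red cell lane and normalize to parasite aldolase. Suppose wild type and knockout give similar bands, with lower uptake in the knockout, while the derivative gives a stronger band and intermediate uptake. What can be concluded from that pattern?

The light comes from NanoLuc that refolds on the membrane and oxidizes furimazine. This small enzyme recovers activity well once SDS is washed out, and the same fusion should recover similarly across lanes. Haem can mimic peroxidase in luminol blots, but it is no convincing source of a furimazine band at CLAG2's size. Without the fusion, that position should be dark. Untagged copies would hide protein, but your PCR addresses that, while synchronization and aldolase cover stage and loading.

The tag could conceivably impair CLAG2 function. However, all three lines carry it, and uptake is measured in the cultures you blot. A shared impairment would tend to shrink the benefit of extra copies. To create this pattern, the tag would have to confer activity that native CLAG2 lacks, which is unlikely.

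You can conclude that losing CLAG3 lowers sorbitol uptake without a detectable compensatory rise in CLAG2, and that the derivative has more CLAG2 alongside partly restored uptake. This supports dose-dependent, partial compensation by CLAG2. It remains an association, since the derivative may carry other changes, and it doesn't show that CLAG2 forms the pore. Lowering CLAG2 in the derivative would test causation.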